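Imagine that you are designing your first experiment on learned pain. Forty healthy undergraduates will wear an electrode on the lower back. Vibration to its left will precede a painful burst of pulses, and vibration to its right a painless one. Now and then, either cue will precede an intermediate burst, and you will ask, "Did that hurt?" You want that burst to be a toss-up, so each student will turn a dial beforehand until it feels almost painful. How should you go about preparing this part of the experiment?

The dial gives you a starting point, but it won't give you a toss-up. In this kind of experiment, expect about three in four of those bursts to be called painful. That happens even if people calibrate five pulses to −5, on a scale from −50 to +50 with threshold at zero, and you deliver only three. Recalibrating between blocks doesn't prevent it. Ratings land only about five points above threshold, but a small shift changes a lot of yes-or-no answers.

Why? Perhaps things hurt less when you control them and know they are coming. Or perhaps the test context raises ratings, whoever sets the current. That is unsettled, and your procedure is the same either way.

First, have pilot volunteers calibrate exactly as your participants will.

Second, and this matters most, put them through the real task. The computer delivers your final test burst, after the cues, in among the painful and painless conditioning trials.

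Third, for each cue, divide the painful reports by the number of test trials, and average the two proportions. You want about 50%.

Fourth, repeat that count after every recalibration, because the currents people choose roughly double over a session.

Fifth, if the rate is far too high, try two pulses or a calibration target of −10. Neither is a proven fix, so run the pilot again. If you lower the target, also confirm that your painful conditioning burst still hurts. Even at the −5 setting, seven pulses are only mildly painful on average.

Finally, give both cues the identical test burst, and measure learning as each person's difference between cues. A departure from 50% could just be calibration or drift. The difference still reveals conditioning with this much overshoot, although a ceiling could shrink it.

When your pilot stays near half from beginning to end, fix the settings and start recruiting.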